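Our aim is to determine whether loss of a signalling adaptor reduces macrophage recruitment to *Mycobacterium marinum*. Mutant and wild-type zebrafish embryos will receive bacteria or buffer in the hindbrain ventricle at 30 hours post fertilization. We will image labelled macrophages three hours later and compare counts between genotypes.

The usual approach is to count within the injected cavity, which falls short when recruited cells collect beyond its wall. That happens in ears infected with *M. marinum* at four days, where macrophages gather around the otic vesicle and, on qualitative evidence, enter less readily than at three days. Such experiments need the surroundings imaged against mocks before a boundary is chosen.

Our injections go into the hindbrain ventricle at 30 hours. At this site and age, counting inside after three hours works, so no surrounding band is needed.

We will outline the ventricle by the same landmarks in every embryo and count the macrophages within it. For each genotype, recruitment will be the mean infected count minus the mean buffer count, allowing for resident and wound-attracted cells. We will then compare those differences.

A later claim of infection specificity would require macrophage totals, an unrelated attractant and uninfected tail amputation. For the present question, the count inside the ventricle will be the primary outcome.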